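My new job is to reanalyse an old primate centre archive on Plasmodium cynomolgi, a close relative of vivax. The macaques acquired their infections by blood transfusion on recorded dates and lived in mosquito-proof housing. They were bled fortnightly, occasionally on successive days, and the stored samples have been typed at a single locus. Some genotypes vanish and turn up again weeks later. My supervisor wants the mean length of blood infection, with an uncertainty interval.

A relapsing species typed at one locus makes me pause. When liver parasites can reseed the blood with the same genotype, a model may carve one lengthy infection into several, and I would read its duration as a likely floor.

These animals were infected by transfusion, though. Dormant liver forms come only from sporozoites, and the housing excluded bites. There can be no relapses here. A genotype that comes back was in the blood all along, undetected.

So I'll do the ordinary analysis. I'll fix each start at the transfusion date, take a detectability prior from the successive-day bleeds, and give durations a Weibull distribution with mean d, shape k and scale d/Γ(1+1/k). MCMC will handle the unseen clearance times, allowing for drugs and for infections outlasting follow-up. I need no relapse or liver-clearance parameters.

As with any fit, I'll check recovery on simulated records, especially if detection is poor or k is small. Provided that holds, my supervisor gets the posterior mean and its credible interval, read at face value.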